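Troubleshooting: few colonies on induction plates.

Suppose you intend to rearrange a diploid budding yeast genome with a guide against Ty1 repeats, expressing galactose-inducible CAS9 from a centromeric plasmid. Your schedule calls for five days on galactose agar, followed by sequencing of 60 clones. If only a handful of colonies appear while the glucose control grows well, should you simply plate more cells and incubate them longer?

Compare induction lengths within a single culture before scaling up. In hybrid diploid budding yeast with one inducible CAS9 copy and a Ty1 guide, galactose plates spare about one cell in a thousand, and most of those have lost CAS9. They carry around three alterations apiece, much like cells given a few hours of induction, most of which live. It is unsettled whether plasmid-borne CAS9 behaves this way. If it does, extra plates and days would cost effort without giving you more heavily altered clones.

1. Divide the culture into three portions. Plate the first on glucose without induction. Give the second 2 or 4 hours in liquid 2% galactose, then plate it on glucose. Plate the third on galactose for the full five days.
2. Count colonies, correct for dilution and volume, and express survival relative to the uninduced portion.
3. Test about 20 colonies from the galactose plates for CAS9 by PCR, with the starting strain as a positive control.

Then follow the branch that fits.

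**Survivors are rare and mostly lack CAS9.** Try the short induction first. Keep the survivors for sequencing, since a missing CAS9 gene does not imply an undamaged genome, and tally the event that removed it separately. Do not calculate a rate from them, because you cannot tell how long they experienced cutting.

**Survivors are rare but retain CAS9.** Test whether they still cut, for example by supplying a guide against a marker with a visible phenotype. A PCR band shows only that the amplified stretch is present. Try short inductions to improve survival.

**Survival is high.** Confirm that cutting occurs, then sequence a few clones from each portion and count rearrangements and loss of heterozygosity. Choose the five-day schedule only if it adds alterations.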